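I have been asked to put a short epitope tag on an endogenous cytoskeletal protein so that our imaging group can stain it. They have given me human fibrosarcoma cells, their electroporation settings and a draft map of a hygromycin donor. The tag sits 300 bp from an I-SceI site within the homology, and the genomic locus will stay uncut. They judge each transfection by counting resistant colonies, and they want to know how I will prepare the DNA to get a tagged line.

A resistant colony appears when a cell survives the pulse, receives usable donor and integrates it somewhere, usually at random. Free ends help the last step, which tempts me to digest first. Yet in these cells that can leave only a third as many colonies per viable cell, and possibly no targeted clones. Linear DNA may be degraded on the way in, although that is unproven.

I'll let the cells do the cutting, using 10 micrograms of circular donor and about 13 micrograms of nuclear-localized I-SceI plasmid per 0.8 mL.

The map needs changing too. A tag so near the break could easily disappear during repair, so I'll shift the site to about 1 kb away, still flanked by homology. That spacing is only loosely established, and my locus may differ.

Before scaling up, I'll try this mixture, pre-cut donor and uncut donor alone at several densities, all topped up to equal DNA with empty vector. Plating 500 unselected cells from each gives plating efficiency, and I'll compare colonies / (cells plated × plating efficiency). Candidates must pass both junction PCRs and tag sequencing, repeated after backbone counterselection.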